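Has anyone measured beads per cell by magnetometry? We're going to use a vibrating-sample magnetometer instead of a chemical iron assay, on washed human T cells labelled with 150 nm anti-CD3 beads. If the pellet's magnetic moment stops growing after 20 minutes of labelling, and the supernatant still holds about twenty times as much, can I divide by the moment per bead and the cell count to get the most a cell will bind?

That gives you the current load, which can be merely a third to a half of the maximum. The shortfall arises during labelling, even with so many free beads, so changing the detector won't remove it.

Spin the cells down, resuspend with new beads, and give them another 30 minutes at 4 °C. Per million cells, try 16 µg first, 48 µg second and 16 µg afterwards. Subtract the moment of antigen-negative cells handled alike. Whether staging beats giving everything at once for equally long hasn't been shown. Do your division when an extra round leaves the corrected moment per cell unchanged.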